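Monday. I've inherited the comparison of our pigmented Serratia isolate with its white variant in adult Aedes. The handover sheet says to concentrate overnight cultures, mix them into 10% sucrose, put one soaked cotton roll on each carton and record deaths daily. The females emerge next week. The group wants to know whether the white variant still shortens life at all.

I see the appeal of one roll, since everyone has to drink from it. But then what would an early death mean? They might shun the suspension and dry out, need more water with a damaged gut, or keep dosing themselves from thirst. None of that is proven, but my sucrose controls would escape all three. A harmless variant could look harmful.

I can't assume it cancels between strains, either. Water might buy a few days with an aggressive strain and a week or two with a mild one. There's little evidence on the size, so I need both conditions.

I'll give each strain and the control cartons with a second roll of sterile water, well apart and fresh daily, plus matched cartons without. Exposed cartons get no clean sugar.

Could water just lower the dose? I'll plate about six guts per group from spares on day two and again later. Similar loads with better survival would point to water stress.

Then I'll take watered minus unwatered median survival per treatment and fit strain by water, allowing for carton and cohort. The group's answer comes from variant versus control with water.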